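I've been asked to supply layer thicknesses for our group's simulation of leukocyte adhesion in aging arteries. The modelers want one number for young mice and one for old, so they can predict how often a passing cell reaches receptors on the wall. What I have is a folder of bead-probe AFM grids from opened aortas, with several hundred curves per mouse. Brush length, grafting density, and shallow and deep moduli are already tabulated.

Their prediction will depend heavily on whether the old wall has a shorter coat or holes in it. One average can't distinguish those. Excised aorta has bare spots, and the brush fit gives them a false short length because the cell stiffens under load. If I pool, I'll hand over a thin, continuous layer that exists nowhere on the vessel.

First I'll restore any curves rejected for lacking a modulus plateau, since they may be the holes. Next I'll fit two Gaussian components to log length and log deep modulus, keep the best of many starts, and give each curve its likeliest label. Long and soft means covered.

The modelers will get two surface types, with their proportions for each mouse. Covered wall gets its own log-averaged length and deep modulus. Bare wall gets no brush and the shallow modulus.

I must warn them that the supporting evidence is slim and that bare only means mechanically undetectable. Before sending anything, I'll look for two real clusters and contiguous patches in the label maps.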